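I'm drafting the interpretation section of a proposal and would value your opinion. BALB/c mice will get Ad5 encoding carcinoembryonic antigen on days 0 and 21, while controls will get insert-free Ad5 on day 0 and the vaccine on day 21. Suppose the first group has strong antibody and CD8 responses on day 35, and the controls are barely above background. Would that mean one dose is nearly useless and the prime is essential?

Add a group that gets buffer on day 0 and vaccine on day 21, and judge the need for a prime against it. Your supposed result would show that antigen in the first injection matters among Ad5-exposed mice. It would not show that one dose is useless. Insert-free Ad5 usually lowers, and can erase, both responses in mice subsequently vaccinated with Ad5.

I would keep your two groups, add that one, and include buffer-only mice for background. Read both assays on day 35 and at the end of the experiment.

If buffer-first mice respond nearly as well as twice-vaccinated mice, the prime adds little, and your large gap mostly reflects suppressed controls. If they remain far behind, the prime really helps.

Not every lab sees the same vector effect, so compare insert-free-first with buffer-first mice for each assay, and for protection if you test it. Use two-sided tests and confidence intervals, as antibodies sometimes increase. In the proposal, commit to recommending a prime only if two doses clearly outperform buffer followed by vaccine.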